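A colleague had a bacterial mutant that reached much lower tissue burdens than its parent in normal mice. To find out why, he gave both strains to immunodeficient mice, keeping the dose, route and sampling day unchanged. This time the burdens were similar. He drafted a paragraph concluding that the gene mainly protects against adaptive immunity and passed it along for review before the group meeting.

Titrate both strains in the immunodeficient mice, including the original dose and at least one tenfold lower. A permissive host can let a weak colonizer catch up, so this match may conceal a substantial defect. Support for that effect is limited, and titration checks it in your system. Confirm any separation where the parent still infects reliably. Immune dependence becomes credible if the strains stay equivalent near the parent's infectious threshold and the defect in normal mice emerges with adaptive responses. For now, write only that no difference was detected at this dose.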